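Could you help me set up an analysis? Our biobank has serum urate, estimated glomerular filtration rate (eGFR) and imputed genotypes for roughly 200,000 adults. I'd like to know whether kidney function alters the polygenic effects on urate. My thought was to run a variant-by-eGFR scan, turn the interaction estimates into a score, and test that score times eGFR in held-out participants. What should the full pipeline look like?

Kidney function is itself heritable, so measured eGFR carries any interactions that act on its own genetics. Suppose urate modifies a genetic value g for eGFR. Then eGFR contains g×urate, your scan finds g's variants, and your proposed product contains roughly g²×urate. It will predict urate even though the modification runs the other way. Holding out participants or using robust standard errors leaves this bias intact. An additive polygenic score for eGFR does not carry g×urate, so it belongs in the product.

1. Keep unrelated participants, standardize both traits, and assign 80% to discovery and 20% to testing.
2. For each dosage G in discovery, fit urate ~ aG + eGFR + b(G×eGFR), adjusting for age, sex and ancestry components.
3. In the same people, fit eGFR ~ dG with those covariates.
4. In the test set, calculate and standardize S_add = ΣaG, S_int = ΣbG and S_eGFR = ΣdG. Verify that S_eGFR predicts eGFR, since the approach is unsuitable otherwise.
5. Fit **urate = β₀ + β₁S_add + β₂eGFR + β₃S_int + β₄(S_int×S_eGFR) + covariates + ε**, and test β₄ = 0. Notice that measured eGFR keeps its main effect.
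6. Repeat steps 2–5 with eGFR as outcome and urate as exposure, including both scans.
7. Correct for both directions and any other trait pairs you try.

If only one direction is significant, it is supported, provided the other had reasonable power. If both are, modification may run both ways. Treat a signal that appears only with measured eGFR as unresolved, because the score captures just part of kidney function and can miss real effects. None of these outcomes identifies a causal effect.

Keep urate continuous, as an uncommon binary outcome such as gout would leave much less power. Finally, the method has been checked mainly by simulation. Generate null and one-way interactions on your genotypes, with and without exposure-dependent residual variance, and analyze each in both directions.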